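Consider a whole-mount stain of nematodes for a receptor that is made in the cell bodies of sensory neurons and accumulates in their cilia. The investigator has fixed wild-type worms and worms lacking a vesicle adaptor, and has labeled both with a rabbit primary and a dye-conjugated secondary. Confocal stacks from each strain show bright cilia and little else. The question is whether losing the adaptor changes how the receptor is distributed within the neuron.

A compartment that is blank in wild type cannot reveal a loss. Weakened transport may still fill cilia, while the sparse cell-body pool escapes detection in both strains. Therefore, amplify the signal. After the primary, apply biotinylated secondary (1:250, overnight, 4°C), premixed avidin-biotin-peroxidase complex (25 minutes) and fluorescent tyramide (1:50, 20 minutes), washing between reagents. Adjust development until wild-type cell bodies clearly exceed background without plateauing, then treat both strains identically. Confirm that this signal drops in receptor-deficient worms. Assess cilia with the original stain, and report only relative differences, because tyramide is nonlinear.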